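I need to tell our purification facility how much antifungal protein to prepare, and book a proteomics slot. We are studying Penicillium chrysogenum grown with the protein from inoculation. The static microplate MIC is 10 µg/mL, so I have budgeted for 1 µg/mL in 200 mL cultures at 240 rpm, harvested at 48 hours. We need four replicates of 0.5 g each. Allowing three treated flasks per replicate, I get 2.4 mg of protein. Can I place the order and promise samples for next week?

Your arithmetic is right, but the order and the date both assume that mycelium will grow at MIC/10. It may not. In strongly shaken flasks, an antifungal protein added with the spores can suppress all growth at around a sixtieth of the plate MIC, and about 95% at half that dose, even in richer medium with more inoculum. That knowledge rests on one protein and one fungus, so measure your own yield before committing.

1. Confirm the exposure you need. Your question calls for continuous treatment. If an acute response would serve, you could treat pregrown mycelium at about 2.5 µg/mL for one to three hours, but those samples would represent different biology.
2. Request pilot material now. Seven twofold steps from 0.625 to about 0.01 µg/mL cover MIC/16 to roughly MIC/1,000. At 200 mL each, one series uses about 0.25 mg, so 1 mg allows for repeats.
3. Run the series and an untreated control with the intended flasks, volume, medium, inoculum, shaking and harvest time. Keep all the doses below MIC/100, and extend either end if you have not bracketed partial growth.
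4. Weigh the harvests and adopt a concentration that inhibits consistently while leaving enough to collect. Where nothing grows, reduce the dose, because extra flasks cannot help.
5. Rebuild the budget. Flasks per replicate equal 0.5 g divided by treated yield, rounded up. Protein required equals that number times four replicates times 200 mL times the dose. If 0.04 µg/mL were to yield 0.1 g, you would need twenty treated flasks and 160 µg. Shaker space could then limit you more than protein supply.
6. Book the slot once you know those numbers. Before submitting samples, check that the treated-to-control biomass ratio matches the pilot. If inhibition is severe, tell the analyst that some protein differences may come from delayed development.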